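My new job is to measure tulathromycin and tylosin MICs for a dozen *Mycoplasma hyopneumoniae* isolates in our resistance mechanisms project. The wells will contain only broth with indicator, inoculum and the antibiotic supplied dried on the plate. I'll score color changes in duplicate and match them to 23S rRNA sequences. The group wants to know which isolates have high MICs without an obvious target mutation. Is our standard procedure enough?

This species, together with a question about mechanism, makes me think of reserpine. In efflux assays on the ATCC 25934 lineage, adding the usual 20 µg/mL suppresses growth without any antibiotic, which could make an MIC look misleadingly low. For that kind of assay I'd plan on 5 µg/mL and check that these isolates tolerate it.

But my wells contain neither reserpine nor its solvent. Whichever of the two causes that inhibition, it can't act on these plates. There is no dose to titrate, and reserpine-only or solvent-only wells would tell me nothing about these MICs.

So I'll standardize the inoculum as always, include an antibiotic-free growth control and sterile broth, and seal and incubate the plates. When the growth control turns, with the sterile well unchanged, I'll record the lowest concentration that prevents a color change. Then I'll check that the duplicates agree and flag high MICs that lack a detected target mutation. I'm going ahead with the standard procedure and its usual color endpoint.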